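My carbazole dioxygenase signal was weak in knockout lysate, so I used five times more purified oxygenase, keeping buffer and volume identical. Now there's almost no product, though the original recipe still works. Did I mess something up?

Probably not. My best bet is that you've upset the balance between the three components. Carbazole dioxygenase needs its ferredoxin and reductase, and your lysate supplies a fixed, probably limiting, amount of each. Excess oxygenase can tie up ferredoxin and spread scarce electrons too thinly for productive turnover.

The other likely cause is something inhibitory in the stock, such as imidazole or leached nickel, which also went up fivefold.

I'd run these side by side:

1. Titrate oxygenase at 0.5, 1, 2 and 5 times the original amount to find the optimum.
2. Run the original recipe plus spin concentrator filtrate from the stock, matching the extra carryover. If that inhibits, desalt the protein.
3. Run the high dose with extra ferredoxin, or two to three times more lysate. Recovery points to a shortage of partners.

If neither test explains it, desalt anyway, spin out any aggregates, and check whether NADH is running out through uncoupled turnover. Catalase and an NADH regenerating system help there.

For more signal, keep the original oxygenase dose and add ferredoxin first, then reductase. E. coli lysates overexpressing them will do. Meanwhile, you can scale up the working recipe and concentrate the extracted product.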